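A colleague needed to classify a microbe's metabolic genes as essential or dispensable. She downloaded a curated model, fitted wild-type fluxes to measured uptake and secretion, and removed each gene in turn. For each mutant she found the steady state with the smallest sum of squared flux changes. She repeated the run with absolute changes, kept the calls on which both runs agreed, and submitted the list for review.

Agreement between these runs is less reassuring than it looks, because they share a weakness. A reaction can be written with all its coefficients ten times larger, which makes its flux ten times smaller and cheaper to adjust under either objective. A chemically equivalent model could therefore yield different essential genes.

She should redo the classification with MiMBl, which measures distance in metabolite turnover. After separating reversible reactions into forward and backward parts in both model and reference, she should calculate each internal metabolite's turnover by adding coefficient times flux over its producing reactions. Cofactors stay in. She should then minimize the total absolute turnover difference from wild type under mass balance, bounds and the deletion, and take growth from the biomass flux. Simultaneous forward and backward flow can fake turnover and should be prohibited if it appears.

A more useful test of agreement is to vary the wild-type fit, which can affect a substantial minority of predictions. Removing the dependence on notation does not guarantee correct calls, so she should also consult known phenotypes.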